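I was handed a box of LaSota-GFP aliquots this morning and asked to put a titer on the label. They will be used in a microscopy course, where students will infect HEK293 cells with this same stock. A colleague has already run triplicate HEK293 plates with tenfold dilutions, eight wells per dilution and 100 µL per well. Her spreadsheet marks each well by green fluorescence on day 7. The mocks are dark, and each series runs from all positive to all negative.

Is there any reason to repeat these plates? HEK293 causes trouble when someone scores a LaSota vaccine construct by cell damage. Infection may produce only a few rounded cells, positives get overlooked, and the titer comes out low. DF-1 can hide infection altogether. A satisfactory GFP run offers no assurance about another construct, so for that job I would use adherent Vero in serum-free VP-SFM and look for aggregates and monolayer disruption.

Here, though, the wells were called by fluorescence, and the reporter is the very stock being used. An infected well glows whether or not its cells change shape. Nobody is extending the result to a vaccine. The existing plates answer the question.

I will do the ordinary calculation, log10(TCID50/mL) = x + d(S − 0.5) − log10(V). For each plate, x is the log10 reciprocal of the last dilution with eight green wells, and S adds the positive fractions from there onward, including that dilution. I have d = 1 and V = 0.1 mL. I will average the three log titers and label the box with the result, cell line and readout.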